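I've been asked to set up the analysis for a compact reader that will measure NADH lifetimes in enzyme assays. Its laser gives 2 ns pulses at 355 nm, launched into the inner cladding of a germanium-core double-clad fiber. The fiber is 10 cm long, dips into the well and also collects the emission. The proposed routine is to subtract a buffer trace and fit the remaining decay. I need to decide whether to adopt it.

A hasty fit to the raw trace would assign any fiber fluorescence to NADH, overstating intensity and distorting lifetime, especially in dilute wells. So the background does need attention.

Could I simply cut it off? That works with one germanium-core double-clad fiber at about 1.6 m, where the background leads the sample by roughly 16 ns. But the round trip takes only about 10 ns per meter, and I have 10 cm. That gives me 1 ns, less than the 2 ns laser pulse itself. There will be no valley in which to open a gate, and any cut that removed the background would take NADH emission with it.

The proposed routine therefore suits this reader. I'll record buffer with the same probe, power and gain, check that neither recording saturates, and keep both on the same time axis. Then I'll subtract the buffer waveform and fit the remainder with a decay model convolved with the instrument response, as proposed.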